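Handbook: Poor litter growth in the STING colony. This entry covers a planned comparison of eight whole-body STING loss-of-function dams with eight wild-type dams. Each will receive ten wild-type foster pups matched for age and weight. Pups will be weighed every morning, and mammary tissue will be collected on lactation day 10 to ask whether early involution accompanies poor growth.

A quick report based on inguinal #4 would wrongly exclude involution. Its markers stay normal in these mutants while thoracic #3 regresses.

1. Log deaths and suckled teats, and replace lost pups to keep demand constant.
2. Take #3 and #4 from every dam and label them separately, because pooling blurs the difference. Inspect the remaining pairs.
3. Fix overnight in chilled 4% paraformaldehyde and stain with H&E to reveal alveolar loss.
4. Pressure-cook sections for 5 minutes in 10 mM sodium citrate, pH 6.0, to expose antigens. Immunostain for the involution pattern: high pSTAT3, high cleaved caspase-3 and low pSTAT5.
5. Compare genotypes at each position, counting dams as replicates. Test whether genotype changes the within-dam difference before claiming a regional effect.
6. If only #3 regresses, sample days 1–2. Regression ahead of slow growth strengthens its probable contribution, while the reverse order suggests a consequence. If neither gland regresses and the other pairs look normal, investigate other causes.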